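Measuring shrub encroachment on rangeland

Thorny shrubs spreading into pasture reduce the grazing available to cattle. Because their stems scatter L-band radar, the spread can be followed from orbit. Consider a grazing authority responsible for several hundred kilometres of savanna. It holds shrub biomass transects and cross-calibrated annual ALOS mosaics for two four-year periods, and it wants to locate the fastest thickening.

Offsets between satellite paths can imitate thickening. Soil moisture correction may leave them in place, probably partly because the mosaics were adjusted before release.

Instead, calculate annual percentage change in linear power for every early–late pairing. In overlapping windows several paths wide, separate path combinations by acquisition interval. Flag those whose change quartiles, or share of wooded pixels above the all-pair median, lie outside the local 10th–90th percentiles. Discard a pairing wherever most windows flag it, then weight each year by its remaining pairings when averaging each period. Estimate shrub gain from these two composites.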